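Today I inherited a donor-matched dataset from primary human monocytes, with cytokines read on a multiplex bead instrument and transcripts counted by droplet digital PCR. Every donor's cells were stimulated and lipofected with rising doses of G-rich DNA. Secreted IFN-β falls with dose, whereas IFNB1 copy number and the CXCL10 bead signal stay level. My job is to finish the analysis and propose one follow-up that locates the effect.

I am tempted to use the flat CXCL10 channel as my control for cell health. But CXCL10 can escape a general translational shutdown, and neither beads nor droplets tell me whether ribosomes are reading a message.

My follow-up will be polysome profiling, with viability measured in parallel. I need untreated cells and stimulated cells given either a suppressive dose or the same mass of a control with thymines replacing the terminal guanines. At about eight hours, I will add 100 µg/ml cycloheximide, run 10–50% sucrose gradients and look for polysome loss at 254 nm.

Four fractions will each get equal foreign RNA before extraction. With digital PCR, I can divide target copies by spike copies, then divide by that transcript's sum across fractions. IFNB1 moving lighter as CXCL10 moves heavier would indicate escape.

If cells are scarce, a ten-minute pulse of 1 µg/ml puromycin at six hours, immunoblotted against total protein, will test global translation only. Direct translation evidence comes from THP-1 cells, so I must confirm it in these donors.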